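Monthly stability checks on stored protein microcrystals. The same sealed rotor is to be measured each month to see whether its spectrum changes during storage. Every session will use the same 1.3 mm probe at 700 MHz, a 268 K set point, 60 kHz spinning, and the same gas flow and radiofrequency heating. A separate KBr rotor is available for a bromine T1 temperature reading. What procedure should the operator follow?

Use the usual single KBr reading and compare the monthly spectra directly. In this type of setup, the KBr T1 and shift thermometers can differ by about 10 K, and T1 can give a span about half again as large as the shift's. Results differ between labs, so projects that extract slopes or activation energies should check both on their own probe. These stability sessions all repeat one thermal condition, so whichever thermometer is closer to the truth, the comparison between months is unchanged.

1. Load the KBr rotor and restore the recorded set point, spinning rate and gas flow. Spinning and flow both affect sample temperature, so the set point alone does not define the condition.
2. Wait for equilibration, then measure and fit the ⁷⁹Br T1 in the usual way. Using the same acquisition and fit each month keeps the readings comparable.
3. Compare the value with earlier entries in the log. One thermometer is enough to show whether a session is colder or warmer than before. If the value lies outside the normal scatter, check the gas supply and spinning before continuing.
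4. Load the protein rotor, return to the same settings, and let it equilibrate. This prevents a temperature that is still settling from being mistaken for a change in the sample.
5. Acquire with the stored pulse sequence, radiofrequency fields and recycle delay. These determine the radiofrequency heating, which must remain the same between sessions.
6. Reference and process the spectrum as you did the first one, so that processing introduces no differences of its own.
7. Log the settings and the temperature, noting that it came from external KBr T1. This lets the next operator reproduce the session.
8. Overlay the spectrum on the first month's, and report any changes in peak position, width or intensity that exceed normal repeatability.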